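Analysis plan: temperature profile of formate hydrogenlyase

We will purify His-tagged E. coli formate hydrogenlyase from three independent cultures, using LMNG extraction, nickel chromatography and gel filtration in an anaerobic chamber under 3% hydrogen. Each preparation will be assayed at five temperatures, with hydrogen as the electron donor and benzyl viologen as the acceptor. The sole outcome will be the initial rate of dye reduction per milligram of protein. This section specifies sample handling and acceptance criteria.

Purification will remain anaerobic. These conditions remove almost all of the formate dehydrogenase subunit, FdhF, which would defeat a study of how that subunit attaches and would call for purification in air. Our assay, however, passes electrons from hydrogen through the hydrogenase to a dye, and does not require FdhF. Air purification would impair the [NiFe] site and lower the rate we want to measure by a factor of about twenty.

Buffers will be degassed and equilibrated in the chamber for more than 24 hours, and oxygen will be held below 1 ppm. We will collect the earlier of the two main gel-filtration peaks, since the later one lacks the membrane subunits.

At each temperature we will fit the initial linear part of the trace, subtract an enzyme-free blank and divide by the protein mass. Cultures will serve as the independent replicates. Rates will be reported as hydrogen uptake, with no inference about FdhF content.

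Active preparations from the chamber will be accepted whether or not they show an FdhF band.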